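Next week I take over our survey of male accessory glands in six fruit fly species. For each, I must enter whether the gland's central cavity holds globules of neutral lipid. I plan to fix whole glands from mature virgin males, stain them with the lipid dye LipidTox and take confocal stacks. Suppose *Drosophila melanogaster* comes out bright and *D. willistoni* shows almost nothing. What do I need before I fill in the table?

I need to stain opened glands. In *D. willistoni*, the globules are hard to detect with LipidTox while the gland is whole, but they stain once it is punctured. Dissecting more whole glands would just repeat the error, and a bright relative cannot exclude it. For any faint species, I will pencil in "unknown" and do the following.

1. I will prepare a few whole and a few punctured glands, treating *D. melanogaster* identically as my positive control.
2. I will fix them in 4% paraformaldehyde for 20 minutes, stain for one hour in LipidTox at 1:50 in phosphate-buffered saline (PBS), and image by confocal.
3. I will use bright-field and differential interference contrast optics to confirm that the punctured glands still hold their secretion. These views show unstained globules, though they cannot identify lipid.
4. If punctured glands stay dark, I will open others and stain for one hour with LysoTracker Deep Red at 1:100 in PBS. It isn't specific for lipid, but it checks for a failure peculiar to LipidTox.

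Clear LipidTox staining in either preparation means present. Retained contents that stay dark with both dyes, beside a stained control, mean no detectable neutral lipid structures.

My bench mate asks, "Can you really count on poking a hole? What if you still get nothing?"

I can count on it in *D. willistoni*, although the idea that the wall keeps dye out is only the likely explanation. It won't turn every species positive: *D. virilis* shows little or no staining even when opened. So I will accept a negative that passes all these checks. If the contents spill, the control fails or the dyes disagree, I will keep "unknown" and repeat. If only punctured glands take up LipidTox, I will enter "present" and puncture that species from then on.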